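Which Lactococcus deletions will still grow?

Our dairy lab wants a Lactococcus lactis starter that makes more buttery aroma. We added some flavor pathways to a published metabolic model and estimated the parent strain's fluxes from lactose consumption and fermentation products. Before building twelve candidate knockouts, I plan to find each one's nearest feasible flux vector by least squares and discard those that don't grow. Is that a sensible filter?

That filter, quadratic MOMA, could discard a good strain because of how an equation was typed. A flavor reaction entered with halved coefficients carries twice the flux, so the same chemical change costs four times as much. The solver may then take another route, pushing growth up or down, even to zero.

Coefficient times flux is unaffected, so compare how fast each metabolite is made. This approach is called MiMBl.

Make every reaction one-way by splitting the reversible ones, in the parent's fluxes too. For each internal metabolite, including ATP and NADH, add up coefficient times flux over its producing reactions to get its turnover t. Write t(mutant) − p + n = t(parent), with p and n nonnegative, and minimize the total of all p + n under steady state, bounds and the knockout.

Before rejecting a candidate, find its lowest and highest biomass flux at that optimal distance. If a reaction runs both ways at once, faking production, add a binary direction variable. Accuracy evidence is confined to yeast, so try known Lactococcus mutants first.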